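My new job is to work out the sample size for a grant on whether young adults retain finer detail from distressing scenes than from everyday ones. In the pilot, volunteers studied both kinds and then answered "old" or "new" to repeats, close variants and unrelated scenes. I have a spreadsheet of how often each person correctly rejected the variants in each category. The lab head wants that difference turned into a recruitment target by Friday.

A power calculation inherits whatever its effect size measures. These rejections combine occasions when someone noticed a change with occasions when the studied scene never came to mind. The more forgettable category could therefore look more precisely remembered, and I could budget for an effect with the wrong sign. Rescoring two keys will not untangle that.

I will request a fresh pilot with "old," "similar" and "new" answers, fixed instructions, and unrelated scenes in both categories. Each person's score per category will be P(similar | variant) − P(similar | unrelated). Recognition, P(old | repeat) − P(old | unrelated), stays separate. I will also tabulate P(new | variant) − P(new | repeat), only to see whether the ordering flips.

For the paired power calculation, I will take each person's distressing-minus-neutral difference in the similar-based score and divide the mean difference by the standard deviation of those differences. Pilot estimates are noisy, so I will try smaller effects too. Friday's figure will be provisional, based on the smallest effect we would care about.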